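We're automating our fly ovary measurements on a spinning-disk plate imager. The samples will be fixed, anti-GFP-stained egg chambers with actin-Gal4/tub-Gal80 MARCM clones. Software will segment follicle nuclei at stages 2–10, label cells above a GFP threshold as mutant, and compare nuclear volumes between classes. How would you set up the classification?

Classify by stage before applying your threshold. Some follicle cells show apparently leaky GFP from stage 6 in one set of such stocks, so your software could dilute the mutant class. The reason is unresolved, and your stocks need their own check.

Include identically treated FLP-free wells with matching Gal80 copies. Accept mutant calls through stage 5, and later only where those wells stay dark. For other stages, use nuclear RFP loss. Damage can erase RFP and other stains, so dissect gently, fix before pipetting into plates, and review patches for false clones by eye.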